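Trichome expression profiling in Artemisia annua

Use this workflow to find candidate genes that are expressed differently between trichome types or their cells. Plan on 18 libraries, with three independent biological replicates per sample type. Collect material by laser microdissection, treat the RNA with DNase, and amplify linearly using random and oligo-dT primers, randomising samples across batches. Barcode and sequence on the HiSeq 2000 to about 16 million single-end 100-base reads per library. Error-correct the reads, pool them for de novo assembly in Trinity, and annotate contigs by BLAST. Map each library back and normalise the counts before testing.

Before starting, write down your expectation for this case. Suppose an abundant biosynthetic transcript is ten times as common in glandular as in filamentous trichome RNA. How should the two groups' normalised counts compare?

If I imagine getting this comparison wrong despite good libraries and agreeing replicates, I first look back at the reference. Every library shares it, so its gaps would never show up as disagreement. Tiny, amplified samples can give fragmented assemblies and lose rare transcripts. Could that erase this one? Pooling gives about 288 million reads, and a transcript making up even one ten-thousandth of them would contribute roughly 29,000. That is around two-thousandfold coverage for 1.5 kilobases. Even with uneven coverage and many reads lost to ribosomal RNA, it should assemble well enough to count. If it splits into several contigs, each should retain approximately the same ratio, because both groups map to the same pieces. Incomplete assembly mainly threatens the discovery of rare candidates.

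Next I look at amplification, where a reproducible bias could also pass unnoticed. However, I am comparing the same sequence between samples, so its amplification efficiency largely cancels. Erasing a tenfold difference would require a similarly large bias specific to one trichome type, which is unlikely with linear amplification, comparable input quality and randomised batches.

Finally, I consider normalisation. If a few secretory transcripts take up much of the glandular RNA, scaling by TMM or median ratios will give a somewhat different fold change from scaling by total reads. That could shift the estimate, but cancelling it would require the typical gene to occupy about a tenfold different share of the two libraries, and nothing suggests anything so extreme.

I would write down that normalised counts should be roughly ten times higher in glandular than in filamentous trichomes, a log2 fold change of about 3.3. The transcript should be a clear candidate, possibly represented by several contigs, and the workflow can proceed as planned.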